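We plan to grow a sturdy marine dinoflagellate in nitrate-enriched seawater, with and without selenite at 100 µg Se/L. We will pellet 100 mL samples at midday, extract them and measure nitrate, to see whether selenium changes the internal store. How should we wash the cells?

Inferring an internal store from a whole pellet invites the question of what is riding on the outside. Bacteriophages stuck to mammalian cells, for instance, can survive washing and be scored as taken up. Selenite likewise stays on phytoplankton through saline washes and inflates intracellular selenium.

That error requires the measured substance to cling, however, and you are measuring nitrate. It binds surfaces very weakly, especially amid a vast excess of chloride. Your external nitrate is dissolved in trapped medium, which ordinary washing dilutes away.

Use plain, cold saline matched to your medium's osmolality. Resuspend and spin gently three times, working promptly and removing the supernatant thoroughly, then freeze the pellets.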